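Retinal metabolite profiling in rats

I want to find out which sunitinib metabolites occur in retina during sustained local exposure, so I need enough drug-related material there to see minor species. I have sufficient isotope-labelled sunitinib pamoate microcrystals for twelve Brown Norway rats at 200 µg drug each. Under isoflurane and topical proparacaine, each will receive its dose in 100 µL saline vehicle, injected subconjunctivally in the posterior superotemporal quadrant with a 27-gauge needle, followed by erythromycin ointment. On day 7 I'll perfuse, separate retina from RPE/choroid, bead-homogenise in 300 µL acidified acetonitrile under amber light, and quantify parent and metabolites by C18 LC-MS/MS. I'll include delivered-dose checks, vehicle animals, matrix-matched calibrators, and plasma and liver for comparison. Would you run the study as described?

Picture day 7, with excellent calibration curves but a retinal profile that is either nearly empty or belongs to another tissue. Light-driven isomerisation is an unlikely culprit under amber light, and perfusion plus the plasma comparison addresses metabolites in residual blood. We should look earlier, at dosing and dissection.

A rat eye is roughly six millimetres across, so 100 µL approaches the volume of the whole globe. We can raise a bleb that large, but it is likely to be tense, spread beyond the intended quadrant and leak through a 27-gauge track. A delivered-dose check catches crystals left in the syringe and perhaps immediate reflux, but it can miss what blinking and grooming expel after recovery. Only a small fraction of a subconjunctival dose reaches retina anyway, so losing depot could push minor metabolites below detection. The extra saline buys us little, because sustained exposure comes from retained crystals dissolving, and there is no labelled material for a repeat.

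Next we have the pigment. Sunitinib is a lipophilic base that binds melanin, and its basic metabolites probably do too. Brown Norway RPE/choroid may therefore hold far more than retina. That reservoir can sustain exposure, so I would keep the strain, but a little adherent pigment could supply much of the apparent retinal profile. Vehicle animals and calibrators would not reveal this, and the isotope label only proves that a compound came from the drug. Stray depot crystals worry me less, since they would mainly inflate parent rather than add metabolites.

I would run it with two changes. First, give the same 200 µg in roughly 10 to 20 µL, confirming that the thicker suspension passes the needle before dosing. Second, measure melanin in each retinal extraction pellet and compare it with pigment and metabolite levels in the matching RPE/choroid, so we can estimate carryover. I am fairly confident that the volume is an avoidable risk, and less sure how much pigment transfer will matter.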